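How long does a sample remain what its label says? I have been reading about HIV envelope vaccine proteins, which keep well in buffer at body temperature but can become unrecognisable to antibodies within days in one adjuvant. The cause is unknown. I take from this that material can vanish during an ordinary hold, and that a control of different composition may give no warning.

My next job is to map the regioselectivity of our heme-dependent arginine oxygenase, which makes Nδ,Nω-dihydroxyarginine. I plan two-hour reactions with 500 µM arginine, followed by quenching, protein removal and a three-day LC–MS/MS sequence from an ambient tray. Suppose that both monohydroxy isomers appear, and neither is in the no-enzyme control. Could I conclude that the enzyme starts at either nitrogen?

Three days on the tray is a hold too, long enough for a labile compound to become something else. The resemblance is only one of pattern, but dihydroxyarginine is my perishable material, and my control is as uninformative as their buffer because it never contains that compound. Worse, my losses could turn up as plausible peaks, making an ordered enzyme seem indiscriminate.

So I could not conclude it. Dihydroxyarginine probably falls back to monohydroxyarginine without enzyme, which could supply the Nω isomer. I will inject promptly, then reinject the same supernatants after hours, a day and a week at room temperature, correcting with an internal standard. If Nω rises as dihydroxyarginine drops, it has a nonenzymatic source. That would not exclude some direct formation, so I will also check whether it lags behind dihydroxyarginine early in the reaction.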